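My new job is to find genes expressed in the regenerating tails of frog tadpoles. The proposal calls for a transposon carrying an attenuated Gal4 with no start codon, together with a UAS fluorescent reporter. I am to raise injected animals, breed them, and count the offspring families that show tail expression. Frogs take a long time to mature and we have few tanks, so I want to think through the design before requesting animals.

Each family I count will arise from an insertion that fuses Gal4 to an endogenous protein and then switches on the reporter brightly enough for me to see. A dark family could therefore still carry a trapped gene.

In zebrafish Tol2 fusion traps with 14xUAS, attenuated Gal4-FF gives at most about a third of the lines that Gal4-VP16 does, and too little reporter output is the leading explanation. I should anticipate a similar loss in frogs and check for it before spending months on husbandry.

I will make a matching Gal4-VP16 vector and sequence the attenuated one. Then I will inject each with and without transposase, image stage-matched embryos at identical settings, confirm that those without transposase are dark, and compare the others. Faint fluorescence alone will not justify a screen.

Bright Gal4-VP16 zebrafish larvae can look normal, but regeneration is a subtler trait, so I will compare carrier tadpoles with noncarrier siblings. If the attenuated version is clearly dimmer, I will start my colony with Gal4-VP16.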